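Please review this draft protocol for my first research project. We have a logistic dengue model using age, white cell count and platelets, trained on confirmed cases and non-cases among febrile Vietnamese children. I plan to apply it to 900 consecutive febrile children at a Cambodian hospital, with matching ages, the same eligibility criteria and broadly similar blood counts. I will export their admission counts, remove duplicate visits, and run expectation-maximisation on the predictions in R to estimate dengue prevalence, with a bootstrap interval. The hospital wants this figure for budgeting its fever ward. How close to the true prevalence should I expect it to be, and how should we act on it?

Expectation-maximisation adjusts a model's predictions for a new prevalence. It recovers that prevalence when the original probabilities are calibrated and the distributions of age and blood counts within each class stay the same, so that only the proportion of dengue changes.

Matching ages and eligibility removes two obvious sources of difference, while consecutive enrolment and removal of duplicates limit selection bias. Dengue itself should lower white cells and platelets similarly in both countries, provided children present at a similar stage of illness.

The non-cases are harder to transfer, because they are a mixture of whatever else causes fever locally. Typhoid, scrub typhus, malaria and other viral infections can produce dengue-like counts, and their shares vary by catchment and season. Nothing stated shows that the mixtures match. Broadly similar overall counts cannot establish this, since less dengue with more mimics can look much like the original population. The algorithm would attribute those mimics to dengue.

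For illustration, take a simpler threshold version of the correction, with 80% sensitivity and a 20% false-positive rate in Vietnam. If Cambodian prevalence is 20% but the false-positive rate rises to 30%, then 40% of children are flagged. Correcting with the Vietnamese rates gives (0.40 − 0.20)/0.60, or 33%. Sampling error in 900 children contributes only about five points either way, so the interval would miss the truth. Expectation-maximisation uses the full probabilities but shares this weakness, and bootstrapping merely repeats the bias in each resample.

The estimate could therefore plausibly be wrong by ten points or more, in either direction, and the exported data cannot show whether it is. That is too much risk for a budget figure. The protocol should add dengue confirmation, using PCR or NS1 with appropriately timed serology, in about 200 randomly selected children across the seasons, recruited prospectively if no sera were stored. This measures prevalence to roughly six points either way near 20%. The hospital should budget on that interval and treat the model's figure as provisional.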